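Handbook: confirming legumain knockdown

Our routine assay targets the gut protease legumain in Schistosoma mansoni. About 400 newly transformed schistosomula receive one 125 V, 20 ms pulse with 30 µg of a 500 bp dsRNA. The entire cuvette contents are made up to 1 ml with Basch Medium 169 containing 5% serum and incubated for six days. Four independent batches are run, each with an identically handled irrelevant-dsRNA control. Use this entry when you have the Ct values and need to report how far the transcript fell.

Gut knockdown tends to fail when dsRNA is washed away after the pulse, because young larvae take it up mainly during culture, probably by feeding. Here the whole cuvette enters the well, leaving a full soaking dose of 30 µg/ml. Keep the protocol and analyse as usual.

1. Confirm that the primers sit outside the dsRNA region, because surviving template DNA can hide a reduction.
2. Subtract the reference Ct from the legumain Ct in each sample to correct for input.
3. Subtract control ΔCt from treated ΔCt within each batch, since pairing removes shared batch variation.
4. Average these differences to obtain d, and report knockdown as 1 − 2^(−d). Calculate a paired t interval in cycles, then convert its limits, because errors are more symmetric on that scale.
5. Examine untargeted transcripts and enzyme activity, as appearance is a poor guide to silencing.
6. Record that the dsRNA stayed in culture, so others can reproduce the exposure. About 75% knockdown or more is reasonable, but laboratories report mixed outcomes, so verify it against your own controls.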